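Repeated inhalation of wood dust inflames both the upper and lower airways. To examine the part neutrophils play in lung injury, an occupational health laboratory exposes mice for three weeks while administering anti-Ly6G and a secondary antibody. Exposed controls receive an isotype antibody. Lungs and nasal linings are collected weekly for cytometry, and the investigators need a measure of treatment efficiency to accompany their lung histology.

Efficiency should be stated for a particular subset, tissue and date. In the nose, sustained treatment can remove Siglec-F+ neutrophils more dependably than Siglec-F− neutrophils. A total is dominated by whichever is commoner and can obscure the loss of the other. The nasal evidence is slight and conflicting, so investigators must test for the effect themselves, especially in lung.

Label circulating leukocytes with intravenous anti-CD45 shortly before euthanasia, since roughly half of lung Siglec-F− neutrophils may lie within vessels. Digest the two tissues separately. Identify neutrophils among live, unlabelled leukocytes by CD11b and intracellular Ly6G, because the injected antibody blocks surface detection. Then set a Siglec-F boundary with a fluorescence-minus-one control.

Tabulate both subsets for each organ and week. Each row should give frequency, absolute count and percentage depletion with its confidence interval. Depletion equals 100 × (1 − T/C), where T and C are the corresponding treated and control mean counts.

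Where controls hold few Siglec-F+ neutrophils, subdivision contributes little. Elsewhere, read the histology against both rows, remembering that continuing injury could reflect a surviving subset.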